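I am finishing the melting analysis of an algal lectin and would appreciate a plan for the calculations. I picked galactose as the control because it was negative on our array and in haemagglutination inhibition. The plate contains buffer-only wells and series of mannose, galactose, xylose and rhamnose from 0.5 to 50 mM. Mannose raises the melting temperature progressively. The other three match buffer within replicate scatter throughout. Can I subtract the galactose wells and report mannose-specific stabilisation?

Yes, the ordinary subtraction is appropriate. It can mislead when a control has been chosen solely from tethered-sugar and inhibition results. Both miss a separate site that encloses the free sugar's anomeric hydroxyl, and a control that stabilised the protein through that site would cancel part of the real effect.

Your plate already compares free galactose with buffer alone across the working range. It produces no shift, and two dissimilar sugars agree, so there is no hidden stabilisation to subtract away.

1. Extract the melting temperature, Tm, from every well using the same fitting procedure.
2. Average the replicates, and calculate ΔTm = Tm(mannose) − Tm(galactose) at each matching concentration.
3. For independent wells, obtain the standard error of the difference by adding the squared standard errors of the two means and taking the square root.
4. Plot ΔTm against concentration, and show the buffer and control data alongside it.

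Report the result as mannose-specific thermal stabilisation under your buffer conditions. That conclusion requires no calorimetry or additional experiments.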